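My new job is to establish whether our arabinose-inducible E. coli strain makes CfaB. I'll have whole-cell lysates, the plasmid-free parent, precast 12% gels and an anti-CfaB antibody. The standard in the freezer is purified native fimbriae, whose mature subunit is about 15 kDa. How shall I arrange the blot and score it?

My first thought is that a tag could make the standard run high, but native fimbriae don't carry one.

Still, I'd be locating something in a crude mixture by where it goes when pure. Molecules don't necessarily migrate independently of their neighbours, so purification alone can change apparent size. My test protein will have a cell's worth of neighbours, and the freezer standard almost none.

I couldn't guess the direction from that, but for CfaB it's known: lysate slows it, leaving its band above the purified one. I might score a perfectly good induction as the wrong product.

So my reference must be fimbriae in lysate, from gel one. I'll grow and induce both strains identically and load equal cell equivalents. Some parent lysate gets fimbriae before the sample buffer, enough to resemble the test signal. The lanes will be fimbriae, parent plus fimbriae, test and parent. I'll repeat the run to learn how much offset and scatter our gels give, and score a positive when the test band sits level with the spike and the parent shows nothing there.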